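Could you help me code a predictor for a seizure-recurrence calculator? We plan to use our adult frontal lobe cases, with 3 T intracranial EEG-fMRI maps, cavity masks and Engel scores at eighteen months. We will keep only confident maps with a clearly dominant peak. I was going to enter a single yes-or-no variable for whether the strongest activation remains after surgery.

That variable would overstate some patients' risk. A surviving peak signals poor outcome when no significant cluster is resected, whereas removing a weaker cluster often ends well.

Overlay all clusters on each cavity. Code "strongest peak removed" and "no cluster resected", and estimate the effect from that contrast alone. Have intermediate maps return "indeterminate".

Findings vary between labs, so first tabulate your own outcomes for no-cluster and weaker-cluster resections, with one entry per patient and cavity size noted. Add a risk penalty only for the no-cluster group, once enough of your cases support it.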